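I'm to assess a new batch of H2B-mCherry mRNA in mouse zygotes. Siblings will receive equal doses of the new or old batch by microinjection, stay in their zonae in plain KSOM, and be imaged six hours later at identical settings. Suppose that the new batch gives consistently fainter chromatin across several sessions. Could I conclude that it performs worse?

Faint signal from a coated cell makes me hesitate, since a covering can matter to labeling even when it's porous. Zygotes bathed in SPY555-DNA and SPY620-Actin reportedly stain much better after acid removal of the zona, though why is unknown.

That concern requires a label supplied from the medium, and I have none. The needle delivers the message directly, and the embryo makes its own fluorescent protein. Both groups also share the same preparation.

So yes, I could conclude that the new batch yields less reporter signal at this dose. I'll leave the zonae on and compare background-subtracted nuclear intensities as usual.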